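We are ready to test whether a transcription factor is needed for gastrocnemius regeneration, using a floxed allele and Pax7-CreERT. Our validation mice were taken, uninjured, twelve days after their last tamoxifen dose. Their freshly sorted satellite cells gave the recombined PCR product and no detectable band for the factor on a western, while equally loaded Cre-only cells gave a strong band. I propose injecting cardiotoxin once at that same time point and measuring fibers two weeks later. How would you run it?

Run it with the single injury you propose. Inducible deletions can mislead when a long-lived protein stays in quiescent satellite cells after its gene is cut out, as CaMKII appears to do for months. Such targets call for a preparatory injury to dilute the protein, confirmation of its loss, and a second injury for the measurement. Your blot shows that this factor is already gone from freshly sorted cells of uninjured muscle, on the very day you plan to injure. An additional round would cost two months and complicate interpretation.

1. Set up floxed Cre-positive mice and Cre-only controls, matched for age and sex. Six to eight per group is a sensible opening figure, which you should adjust using your own variation between animals and the smallest difference you care about.
2. Give both groups exactly the tamoxifen course you validated, and keep the twelve-day interval.
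3. Inject cardiotoxin into one gastrocnemius under your approved anesthesia and analgesia, using the same volume and sites throughout. Leave the opposite leg as an uninjured reference.
4. Collect both muscles 14 days later. Freeze them, section at matching levels, and stain for laminin, nuclei, and Pax7.
5. With genotypes concealed, measure cross-sectional area across whole sections. On the injured side, use central nuclei to identify regenerated fibers, so that spared regions do not dilute the comparison.
6. Count Pax7-positive cells on both sides. The uninjured leg will help show whether deletion alone reduces the stem cell pool.
7. Calculate one mean fiber area per mouse for the injured muscle, and report the difference between genotypes with its confidence interval.

Smaller fibers would indicate that normal regrowth needs the factor in satellite cells or their descendants, although size alone will not tell you at which stage. If the groups are similar and the interval is narrow, you can conclude that losing it has little effect on fiber size at day 14.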